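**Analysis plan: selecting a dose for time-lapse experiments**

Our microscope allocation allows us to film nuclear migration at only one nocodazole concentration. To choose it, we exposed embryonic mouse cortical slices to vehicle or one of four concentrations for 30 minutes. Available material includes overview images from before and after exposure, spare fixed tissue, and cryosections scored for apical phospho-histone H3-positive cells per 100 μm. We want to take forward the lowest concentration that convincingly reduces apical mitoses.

**Rationale.** Dose selection will use densities corrected for apical expansion. Microtubule depolymerization can thin the cortical wall and extend its ventricular surface by some 20–30%, lowering density by around a fifth without changing cell number. If expansion increases with concentration, it could produce a convincing dose-response curve by itself and send us to the microscope with the wrong dose.

**Step 1: Measure length.** A blinded analyst will follow the curved apical border between the same anatomical features in each slice's two overview images, along the direction of sectioning. Fixed counting frames will not be used for this, since their width stays constant as tissue spreads.

**Step 2: Estimate expansion at every dose.** We define s as that dose's mean post/pre length ratio divided by the vehicle mean. A single pooled factor would distort the curve.

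**Step 3: Correct each explant.** The primary outcome is s × 100 × positive cells / traced micrometers.

**Step 4: Verify the geometry.** Evidence from other laboratories is mixed, so we will measure wall thickness and stain spare tissue for ZO-1 to confirm spreading. If mean endfoot area rises by about s², indicating equal expansion along both axes, our constant-thickness sections require s² as the multiplier. This may reverse an apparent decrease.

**Step 5: Quantify uncertainty.** We will bootstrap explants within groups, repeating both the expansion estimate and the correction. Raw density, s and corrected density will be plotted against concentration, with intervals.

**Step 6: Choose.** We will select the lowest concentration whose corrected difference from vehicle has an interval wholly below zero, allowing for four comparisons. If none qualifies, we will report that these counts cannot identify a dose and begin with a short live pilot.

**Limits.** A remaining deficit makes a dose a candidate for blocking migration. Delayed mitotic exit can offset lost arrivals, so only the movies can establish how many nuclei are stopped.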